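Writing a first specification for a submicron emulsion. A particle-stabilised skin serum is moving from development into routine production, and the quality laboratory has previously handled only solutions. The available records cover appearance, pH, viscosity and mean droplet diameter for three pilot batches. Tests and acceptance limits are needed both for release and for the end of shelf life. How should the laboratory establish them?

Set a provisional specification from what the serum must do, then confirm it with stability and production data. Establish the shelf life limits first, and tighten them for release to allow for storage drift and measurement uncertainty. Three pilot batches can supply targets, but will understate routine variation.

The main gap is a test for distribution width and large droplets, since an emulsion can begin to fail while its mean diameter barely moves. Check how the pilot means were measured. A z-average from dynamic light scattering (DLS) can stay nearly flat for weeks while droplets of a slightly water-soluble oil coarsen. For shelf life, compare whole distributions, ideally by analytical centrifugation, which separates droplets by size, and set a limit on width. With DLS alone, treat a clear rise in polydispersity as broadening.

Reasonable starting points for release are:

- Appearance and odour should match a reference, with no free oil.
- The pH should be within 0.3 units of target and inside the preservative's effective range.
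- Viscosity should be within 20% of target at a fixed spindle, speed, temperature and time after manufacture.
- Mean diameter should be within 10 to 15% of target, with an additional limit on laser diffraction D90 or large droplets counted by microscopy.
- Preservative and any active should assay at 95 to 105%, widening to 90 to 110% at expiry if justified.
- Microbial quality should meet ISO 17516, assuming the serum is a cosmetic.

Before fixing limits, standardise sampling, mixing and dilution, and have two analysts measure one batch on different days. Unlike solutions, emulsions can vary through a vessel, so sample the top, middle and bottom. Run the stabilising particles alone too, because they can be mistaken for droplets. A contract laboratory can cover sizing initially.

Test retained pilot samples now for an early indication of drift. Then store three production batches in the final pack at 25 °C, testing at 0, 3, 6, 9, 12, 18 and 24 months, and at 40 °C for six months. Include freeze-thaw cycling, and preservative challenge tests on fresh and aged product. Heat can change how an emulsion fails, so real-time results take precedence.

Finally, check that a deliberately underprocessed batch fails the specification, and review the limits after about ten production batches.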